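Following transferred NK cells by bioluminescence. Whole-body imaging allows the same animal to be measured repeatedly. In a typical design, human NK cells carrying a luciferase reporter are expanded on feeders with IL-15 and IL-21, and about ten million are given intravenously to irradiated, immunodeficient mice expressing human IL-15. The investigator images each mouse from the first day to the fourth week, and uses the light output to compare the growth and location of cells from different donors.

The most important step is to wash the cells two days before injection and return them to medium containing no cytokines, not even IL-15. Feeding until harvest seems natural for a cytokine-dependent cell, but it delivers activated cells that release interferon-gamma. Recipients can lose weight within a day or two, usually briefly but sometimes drastically, depending on the donor. An imaging series needs the same animals throughout, and early removals leave some donors poorly represented. A short rest can avoid this while preserving engraftment.

Begin with first-cycle cultures where possible, and grow more cells than the injections require. For transfer on day 14, irradiate on day 10. Radiation worsens the weight loss, so match the dose to the strain: NSG-IL-15 mice can tolerate 1.5 Gy, whereas NOG-IL-15 mice should start at 0.9 Gy. Verify the dose on your own machine. The four-day interval is workable, though not proven better than a shorter one.

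Wash all donors' cells on day 12. At harvest, count the viable cells and stain them beside an aliquot left in cytokines. Look for reduced CD69 with continued expression of CD16, NKp46, NKG2D and CD38. Weigh each mouse before irradiation, at injection and every day afterwards, and support the images with weekly blood counts of human CD45-positive, CD56-positive cells.

The practice rests on little evidence, and not all laboratories find the same benefit. Test it with each donor before a long imaging series, including mice that receive radiation alone. Weight should hold steady and human interferon-gamma should be undetectable in plasma. If the cells still cause weight loss, move the wash earlier, allowing up to four days of rest as long as viability is maintained.

Whether resting alters marrow homing is unknown, so conclusions about location require an unrested comparison. Nor should the procedure be assumed to work in hosts without human IL-15.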